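See no separate peak of free DNA, and you might declare that your lipid nanoparticles had packaged all their plasmid. But under capillary electrophoresis conditions designed for mRNA, loose plasmid and particles reach the detector together. Two things have been counted as one, as they can be whenever speed of travel is our only evidence of identity.

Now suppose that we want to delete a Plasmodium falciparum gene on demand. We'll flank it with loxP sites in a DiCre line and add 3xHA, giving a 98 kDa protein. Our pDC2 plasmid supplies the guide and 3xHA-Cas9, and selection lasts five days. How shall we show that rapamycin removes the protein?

Think of an anti-HA band as that merged peak, with our target as the particles. What corresponds to the loose plasmid? Something else bearing HA, which points to Cas9. You couldn't deduce the sizes, so I'll give them to you. Tagged Cas9 can remain after brief selection, appearing near 168 kDa and also near 95 kDa, presumably as a fragment. If fragment and target are equally bright and unresolved, a perfect knockout looks like a loss of half. And the parent won't warn us, because it never received Cas9.

Since we're still designing, the easiest course is to change the target's tag or use untagged Cas9. If we keep these constructs, we need four stage-matched samples: the parent, our line with DMSO, our line with rapamycin, and a line in which the same Cas9 is the only HA protein. That last must show its 168 kDa band. Run the gel long, and confirm excision by PCR. Then quantify only the band that both controls lack and that disappears on excision.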